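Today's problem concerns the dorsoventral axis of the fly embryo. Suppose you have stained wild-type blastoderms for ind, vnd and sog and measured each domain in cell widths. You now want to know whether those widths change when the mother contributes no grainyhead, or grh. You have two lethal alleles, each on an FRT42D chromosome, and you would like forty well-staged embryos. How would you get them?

Most of you will suggest ovoD germline clones. Unfortunately, the usual 2R ovoD chromosome is lethal over grh alleles, so the mothers you need never appear. The transgene probably sits in grh, though that is an inference without mapping behind it. You can check the lethality by crossing the balanced stocks without heat shock. A third of the adults should lack a balancer. When they do, ovoD is the easier route. When that class is missing with independent alleles, neither extra vials nor matched FRTs will save you.

So we mark the clones with GFP. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males. Give the larvae one to two hours at 37°C on two successive days, then collect straight-winged virgins. Their mates must lack GFP. Wild-type males test maternal loss alone, and heterozygous males also remove zygotic function in half the clone embryos.

Now comes the essential step. Before fixing anything, pick out the dark embryos under fluorescence, using GFP and non-GFP stocks as standards. A heterozygous germline makes all its eggs glow, so dark means mutant clone. Confirm that unshocked mothers lay essentially no dark eggs.

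Expect a lot of sorting. Run a pilot, then divide your forty by the product of the dark fraction and the fraction recovered at the right stage. Hybridize all three probes together.

Be careful with fathers carrying CyO, ftz-lacZ. Half their embryos should stain, but without maternal grh very few may, possibly because Grh supports ftz expression. Calling every blank embryo a zygotic null could double your count. If staining falls short, validate another marker or say the genotype is unknown.

Finally, repeat with your second allele and with deficiency fathers, remembering that fathers alone cannot exclude a linked maternal-effect mutation. Match stages closely, and show the whole range of widths.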